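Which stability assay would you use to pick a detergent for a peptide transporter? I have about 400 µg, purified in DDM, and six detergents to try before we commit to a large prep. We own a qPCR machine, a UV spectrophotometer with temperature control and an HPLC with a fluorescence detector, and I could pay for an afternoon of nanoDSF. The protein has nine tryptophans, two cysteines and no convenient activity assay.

I'd pay for the nanoDSF, since nine tryptophans should give a good signal without dye. Dilute concentrated stock to about 0.2 mg/ml in each detergent, comfortably above its CMC, incubate for an hour, and run triplicate 10 µl capillaries from 20 to 95°C at 1°C per minute. With a DDM control, that takes under 100 µg. Carried-over DDM can flatter harsh detergents, so exchange on affinity resin if you can't dilute at least twentyfold.

Confirm the best two by size exclusion on your HPLC using tryptophan fluorescence, before and after a few days at 4°C, and choose the one retaining a single symmetrical peak.

If the melts are unclear, heat aliquots for ten minutes at several temperatures and compare surviving HPLC peaks. I'd skip qPCR, because detergent interferes with SYPRO Orange and CPM needs buried cysteines.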